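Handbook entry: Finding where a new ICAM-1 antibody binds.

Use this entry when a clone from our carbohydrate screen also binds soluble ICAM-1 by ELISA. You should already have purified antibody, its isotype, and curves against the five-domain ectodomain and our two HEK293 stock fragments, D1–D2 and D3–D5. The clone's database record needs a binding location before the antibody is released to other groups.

1. Titrate against all five single domains, both stock fragments and the ectodomain together. Include domains whose parent was blank, since they can still bind strongly, even when made in the same cells. Few antibodies document this behavior, so only testing will tell you whether yours shares it. Buy standard domains before ordering custom ones.

2. Run control antibodies, ideally two with different epitopes per domain, because each vouches only for its own epitope. Keep your clone's native isotype, as switching IgG3 to IgG1 can weaken binding.

3. Compare untreated, mock-incubated, PNGase F-digested and denatured, reduced ICAM-1. Signal that withstands unfolding but drops on digestion points to glycans. Leftover signal may mean digestion was incomplete.

4. Compare protein from ordinary and GnTI-deficient cells, checking that the latter has a lower mass. It lacks complex glycans, so weaker binding indicates a need for processing. Binding to free mannose does not settle this question.

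5. Mutate each N-linked site separately in every positive domain. Include complex-type sites, or you may skip the real contact. Using identical dilutions, divide each mutant's area under the curve by the wild type's. Low ratios suggest contacts, while high ratios may mean a shielding glycan was lost. Check the candidates' glycan class against site-specific mass spectrometry data.

6. Make candidate mutations, alone and combined, in the full ectodomain, and also delete the region. This step decides the assignment, because an antibody can use a glycan on a fragment that it does not need on the whole protein. Unchanged binding suggests an incidental contact or compensation by other sites.

7. Until step 6 confirms the site, record only binding to the isolated domain and a probable glycan contact. If no fragment binds, map in the intact protein, since the epitope may span domains or protomers. Do not infer blocking activity or cell binding, which need their own assays.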